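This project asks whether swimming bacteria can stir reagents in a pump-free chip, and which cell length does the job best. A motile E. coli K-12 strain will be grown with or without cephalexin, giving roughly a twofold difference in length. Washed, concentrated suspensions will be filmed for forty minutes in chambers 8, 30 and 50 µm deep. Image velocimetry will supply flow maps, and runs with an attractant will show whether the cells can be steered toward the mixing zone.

**Entry requirement.** No difference in stirring will be assigned to length until adhesion is excluded. Cephalexin can make cells expressing Antigen 43 aggregate much more strongly, even though they swim normally alone. Moving clumps could be scored as coherent flow. The direction and size of this bias are not established, so we will remove its source experimentally. Dilute normalization cannot cancel an effect that grows with encounters.

**Strain selection.** Treated and untreated suspensions will be held at maximum density for forty minutes and inspected for clusters and settling. If both stay dispersed, we will keep the strain. If Antigen 43 causes clustering, both arms will use a deletion of its gene, flu. Untreated Δflu must match the parent's collective motion and chemotaxis, and treated Δflu must swim normally and remain dispersed.

**Sampling.** Each depth will be tested at volume fractions of roughly 0.0005 to 0.1, measured where we film. A dye will confirm the gradient.

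**Flow outcome.** We will Fourier transform each velocity map and calculate E(q) = q⟨|ṽ(q)|²⟩/(A⟨v²⟩) for image area A. With q* defined as the peak position at high density, vortex size is π/q* and collective amplitude is E(q*) less its dilute value.

**Steering outcome.** Swimming speed v₀ will be remeasured at each density by differential dynamic microscopy. Long cells will be analyzed on the low-q plateau, since higher q underestimates their speed. We will calculate drift/(motile fraction × v₀²), scale it to that arm's dilute value, and plot it against amplitude. Overlapping curves would suggest that flow explains the difference in steering loss.

**Interpretation.** We will not presume that longer cells stir better. Limited evidence points to weaker collective flow in the deeper chambers and similar flow in the shallowest, which our depth series will test.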